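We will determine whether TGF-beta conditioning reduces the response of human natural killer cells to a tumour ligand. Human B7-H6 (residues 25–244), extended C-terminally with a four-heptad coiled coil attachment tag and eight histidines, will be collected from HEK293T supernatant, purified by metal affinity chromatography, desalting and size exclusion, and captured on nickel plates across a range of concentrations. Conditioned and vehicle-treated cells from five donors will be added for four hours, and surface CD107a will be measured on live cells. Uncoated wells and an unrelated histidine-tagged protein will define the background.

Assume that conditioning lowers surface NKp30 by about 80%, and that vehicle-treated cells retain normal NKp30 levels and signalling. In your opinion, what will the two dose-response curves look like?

The shape of the curves depends first on whether the plate presents functional ligand. One concern is that the coiled coil could distort or obstruct B7-H6. However, NKp30 binds the N-terminal V-like domain, and your construct retains both immunoglobulin domains, so the C-like domain separates the binding site from a tag of only about 28 residues. Capture through the terminal histidines should also favour an orientation like that on a tumour cell. The tag would have to remove most binding activity to spoil the comparison, which is unlikely from that position. A modest loss would move both curves towards higher concentrations.

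The other question is whether spare receptors could hide an 80% loss of NKp30. That would require the remaining fifth to deliver a saturating signal. Dense immobilised ligand provides avidity, but B7-H6 binds with modest affinity, degranulation has a threshold, and the plate supplies none of the adhesion or coactivating ligands of a target cell. TGF-beta also tends to dampen effector function beyond its effect on receptor numbers. Adding ligand may therefore narrow the gap, but the plate's finite capacity makes full rescue unlikely.

I expect the vehicle curve to rise from background in a roughly sigmoidal fashion against log coating concentration, levelling off as the plate or the responsive subset of cells saturates. The conditioned curve should lie below it, staying near background at low concentrations, needing more ligand to rise detectably, and reaching a clearly lower plateau. It may be almost flat in weakly responding donors. The absolute gap should be greatest at intermediate to high coating, although the reduction in CD107a need not equal 80%. Both control surfaces should stay low, and the separation can reasonably be read as reduced responsiveness to B7-H6 after conditioning.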